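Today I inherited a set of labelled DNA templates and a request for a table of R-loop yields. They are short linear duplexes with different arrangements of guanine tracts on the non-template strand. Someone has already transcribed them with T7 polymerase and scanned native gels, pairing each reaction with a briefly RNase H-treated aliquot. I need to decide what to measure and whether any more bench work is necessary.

An R-loop can remain after brief RNase H treatment if its displaced strand forms a stable G-quadruplex. If I tabulate only what disappears, I will probably lose most from the templates with the shortest loops and distort the comparison.

My yield column will therefore come from untreated samples, as 100 times the two R-loop bands' combined intensity over all DNA signal in that lane. I will note each band and the transcription time. Resistance gets its own column, calculated as the faster band's lane share after treatment over its share before.

I still need evidence of identity, which means another gel. I expect neither band with ITP and GMP in place of GTP, and only the faster with 7-deaza-GTP and GMP. I also need untranscribed DNA annealed in potassium and PEG to show where quadruplex alone runs. Anything running there, or persisting with inosine, stays uncounted for now.

Other groups' findings do not all agree, so I should watch our enzyme digest these templates over time, at both 25 and 37 °C, beside that marker.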